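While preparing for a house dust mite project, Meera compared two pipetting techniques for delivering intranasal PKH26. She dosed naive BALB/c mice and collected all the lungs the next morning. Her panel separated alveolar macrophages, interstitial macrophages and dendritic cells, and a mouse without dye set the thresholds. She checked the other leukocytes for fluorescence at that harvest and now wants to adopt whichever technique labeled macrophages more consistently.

Her comparison is sound as it stands. An early check can overstate specificity when labeled mice go on to receive allergen, because dendritic cells may briefly acquire dye during the challenges. That design needs harvests within the challenge week. Meera's mice never met allergen, and she examined the other leukocytes at the only time her conclusion concerns. She should divide positive cells by total cells in each macrophage gate, accept that interstitial cells may label too, and choose the technique that gives good labeling with the least variation between mice.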